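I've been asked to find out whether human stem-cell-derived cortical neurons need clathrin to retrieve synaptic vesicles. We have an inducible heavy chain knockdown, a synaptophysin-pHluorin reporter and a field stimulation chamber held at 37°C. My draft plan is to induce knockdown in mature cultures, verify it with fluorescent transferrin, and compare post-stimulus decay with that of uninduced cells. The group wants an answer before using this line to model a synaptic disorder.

The weak point is what I'd conclude from a normal decay. In mouse hippocampal cultures at room temperature, transferrin uptake largely fails at about 75% somatic clathrin loss, but retrieval stays near normal there and is strongly inhibited at about 90%. Perhaps the leftover protein is enough for the terminals, though that's unproven. Deep loss also inhibits retrieval in warm mouse cultures. I don't know whether partial loss is tolerated at 37°C, or whether any of this carries over to human cells. Even the mouse findings differ from lab to lab, so I have to map it here.

First, I'll push the knockdown to around 90% and sample daily along the way, making sure to catch 75%. Staining will set my schedule, since the six days needed with Cre in mouse cells may not apply.

Second, every time point gets uptake and retrieval measurements at 37°C, plus clathrin staining relative to uninduced cells. I'll include boutons as well as somata in case terminals hold on to the protein longer.

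Third, I'll normalize each response to its maximum, so that shrinking responses don't distort the comparison, and plot both processes against the clathrin left.

Fourth, any block needs validation. Knockdown-resistant wild-type heavy chain should bring back clathrin and retrieval, AP2 and dynamin should be undiminished, and acidic buffer should quench the persistent signal if the reporter is stuck outside. None of that names the broken step or rules out secondary effects of long depletion, so I'll need acute inactivation before writing "direct."

If the curves fall together, I can rely on transferrin in this line. If retrieval never falls, I'll say only that it withstands the depletion I reached. If it drops only near 90% loss and recovers with rescue, I'll tell the group that it depends on clathrin and work at that level.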